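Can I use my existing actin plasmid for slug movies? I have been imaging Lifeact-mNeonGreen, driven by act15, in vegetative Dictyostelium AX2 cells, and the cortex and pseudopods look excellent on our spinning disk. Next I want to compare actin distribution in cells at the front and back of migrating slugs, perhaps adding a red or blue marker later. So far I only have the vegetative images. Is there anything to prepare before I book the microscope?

The order in "Lifeact-mNeonGreen" is what catches my eye, because it leaves the fluorophore's own C-terminus free. That arrangement works in vegetative cells but can lose most of its brightness in slugs, so your current images cannot validate it. Degradation during development is the suspected cause, though it is unproven.

1. Reverse the fusion, which is the change that matters most. Lifeact tolerates an N-terminal tag, so clone mNeonGreen without its stop codon, then a linker, then Lifeact and a stop codon.

2. Make Lifeact-Achilles for comparison. Achilles is the yellow protein to use when the fluorophore must come last or stand alone, and it works with your 488 nm laser and GFP filter. Its pairing with Lifeact needs validating too.

3. Put both new inserts and your original in the same vector under the same promoter. The coaA promoter gives more even slug expression than act15, but it will not restore lost mNeonGreen signal.

4. Develop each line without unlabeled cells and look at entire slugs. A failing reporter can leave a few beautifully labeled cells, which would fool you in a diluted sample.

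5. With imaging settings fixed, measure background-subtracted intensity in vegetative cells and in the anterior and posterior of about ten slugs per construct. Calculate retention as median slug intensity divided by median vegetative intensity. A value far below the Achilles control points to the fluorophore or its position.

6. Look for aggregates, and confirm the pattern independently, for example with phalloidin.

7. For extra colors, prefer mScarlet-I to mCherry and mTurquoise2 to mTagBFP2. Both mCherry and mTagBFP2 can aggregate, and mTagBFP2 can shift Lifeact toward the cell rear.

The evidence for the fading is narrow and other labs report mixed experiences, so let step 5 decide what works in your strain.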